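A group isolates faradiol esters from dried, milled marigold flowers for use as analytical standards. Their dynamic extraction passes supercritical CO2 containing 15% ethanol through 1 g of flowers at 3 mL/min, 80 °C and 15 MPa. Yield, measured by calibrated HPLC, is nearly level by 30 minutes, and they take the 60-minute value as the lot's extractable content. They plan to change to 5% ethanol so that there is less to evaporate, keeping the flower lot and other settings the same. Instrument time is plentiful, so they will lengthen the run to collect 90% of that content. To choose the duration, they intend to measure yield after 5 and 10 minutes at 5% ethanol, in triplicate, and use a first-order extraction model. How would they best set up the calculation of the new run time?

The arithmetic of a first-order model is simple. Yield equals a plateau multiplied by 1 − exp(−kt), and reaching 90% of that plateau takes 2.3/k. What I have to settle is which plateau belongs in the equation. The 60-minute value is a reasonable target, since the curve had levelled, the HPLC is calibrated and the lot is unchanged. But it describes what 15% ethanol can remove.

Will 5% ethanol reach all the same material? At 80 °C and 15 MPa, carbon dioxide has a fairly low density and is a modest solvent for large esters. Faradiol esters are lipophilic, which helps, but ethanol also swells plant tissue and frees compounds from adsorption sites. With less of it, exposed esters may still come out promptly while the rest emerge very slowly, though reports of such a lowered plateau under weaker conditions are mixed. Samples at 5 and 10 minutes would mostly describe the easy portion.

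Suppose, for illustration, that those samples gave 20% and 32% of the reference content. Fixing the plateau at the old value gives a rate constant near 0.04 per minute and a run just under an hour. Yet the same two points fit exactly a curve that levels off at 50%, which never reaches the target. Letting the plateau float would not rescue the calculation, since two parameters fitted to two times leave nothing to test the model. Triplicates would sharpen those points without revealing a slow tail.

I expect the early extrapolation to make the run too short, although I cannot say by how much. With instrument time plentiful, there is little reason to accept that uncertainty.

I would have them run the triplicates at 5% ethanol for several hours, collecting fractions at 5, 10, 30 and 60 minutes and then hourly. They should plot cumulative yield against time and read off where it crosses 90% of the original content, using a fit only to interpolate. If it levels off below that, or takes over three times as long as at 15% and so uses more ethanol overall, they should keep 15%.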